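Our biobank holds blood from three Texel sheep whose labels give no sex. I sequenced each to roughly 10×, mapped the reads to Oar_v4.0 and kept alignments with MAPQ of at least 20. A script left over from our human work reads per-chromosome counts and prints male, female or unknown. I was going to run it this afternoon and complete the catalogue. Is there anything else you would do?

A quick run would probably label any ewe "unknown". Human scripts commonly demand an X-to-autosome ratio confidently above 0.80, whereas with your reference and filter a normal ewe sits near 0.74 and a ram near 0.42. Having 10× coverage does not remove that shift.

Keep the counts and replace the decision rule. Divide each chromosome's count by its length, then divide the X figure by each of the 26 autosomal figures. Their mean is Rx, and the interval is Rx ± 1.96 × SD/√26. Enter female when the whole interval exceeds **0.65**, male when it lies entirely under **0.50**, and undetermined otherwise. A narrow interval around 0.74 gives you no reason to suspect contamination or mosaicism.

With a larger collection, you would plot the values and put the cutoffs between the two observed clusters. Three animals cannot define clusters, so use these starting limits. They have not been formally validated, and running a known ewe and ram through the same pipeline is a sensible check.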